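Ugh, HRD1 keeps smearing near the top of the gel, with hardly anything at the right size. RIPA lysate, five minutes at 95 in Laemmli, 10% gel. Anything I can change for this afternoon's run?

Skip the boil. HRD1 is a multipass membrane protein, and heating it to 95 °C can produce aggregates that barely enter the gel. For this afternoon, I'd do the following.

1. Start from lysate that has never been heated, since the aggregation is largely irreversible. If it has all been boiled, lyse fresh cells in RIPA with protease inhibitors for 20 to 30 minutes on ice.

2. Clear it at about 16,000×g for 10 minutes at 4 °C. If it is viscous, sonicate briefly on ice or treat with Benzonase first, because DNA also causes streaking.

3. Add Laemmli to a final 2% SDS with 50 to 100 mM fresh DTT, and warm at 37 °C for 20 to 30 minutes. Keep it at room temperature until loading so the SDS stays dissolved.

4. Load about 20 µg per lane, or less if HRD1 is overexpressed. Your 10% gel is fine, and the monomer should run at roughly 70 to 80 kDa.

5. Run the same lysate treated at room temperature for 30 minutes and at 95 °C for five minutes alongside. Leave the stacking gel on for transfer so you can see anything trapped there.

If the smear collapses into a band in the gently treated lanes, you have your answer. If it persists, try sample buffer containing 4 to 6 M urea, at no more than 37 °C, to improve solubilization.

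A smear that survives that could be ubiquitinated HRD1, particularly with overexpression or proteasome inhibition. Treating lysate with the deubiquitinase USP2 should collapse it, provided you leave out NEM and dilute the RIPA. If nothing shifts it, check the antibody against a knockdown or knockout lysate.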